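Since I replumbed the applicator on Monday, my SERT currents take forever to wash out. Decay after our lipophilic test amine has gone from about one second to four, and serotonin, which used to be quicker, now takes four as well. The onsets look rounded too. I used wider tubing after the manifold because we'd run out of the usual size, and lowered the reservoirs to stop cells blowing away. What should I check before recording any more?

Your solution exchange has almost certainly become too slow. Two compounds that used to differ now decay at the same rate, with rounded onsets, so you're measuring the plumbing. Check these in order.

1. The wider tubing has added dead volume after the manifold. Doubling the bore quadruples the volume and smears the boundary between solutions. Borrow some of the original size, or cut this piece as short as possible. For scale, 10 cm holds about 5 µL at 0.25 mm bore and 80 µL at 1 mm.

2. The lower reservoirs have reduced the flow. Collect and weigh a minute's output from each line, then raise them toward the old height. If cells lift, back the outlet off slightly or use polylysine coverslips. Keep the fluid levels matched.

3. The outlet may have moved, or a new joint may hold a bubble or a pocket of solution. Prime every line, seat the tubing fully and use dye to confirm that the cell sits in the middle of the stream, typically 100 to 200 µm from the tip.

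You can separate these without using a cell. Put an open patch pipette where the cell would be, switch between normal and half-strength bath solution, and record the junction current. Aim for a 10 to 90% change within about 100 ms in both directions. Adjust the aim first because it's quickest, then the tubing and height, retesting each time. Finally, confirm on a cell that serotonin once again washes out at its old rate.

If you can't get fast exchange at a flow the cells tolerate, use a manifold that joins right at the tip, or parallel barrels on a stepper.

Leave the onset and decay measurements made since Monday out of your kinetics. Amplitudes may still be usable where they reached a true plateau. Once it works, mark the reservoir heights and save the open-tip trace for the next replumbing.

If the amine then lags serotonin as before, it may be leaking back out of the cell and rebinding. Before calling that slow release, record both at external pH 5.5 to limit entry, and switch directly into 100 µM cocaine to prevent rebinding. This may not work in every setup, so check that your serotonin response tolerates the acid and whether the gap closes.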